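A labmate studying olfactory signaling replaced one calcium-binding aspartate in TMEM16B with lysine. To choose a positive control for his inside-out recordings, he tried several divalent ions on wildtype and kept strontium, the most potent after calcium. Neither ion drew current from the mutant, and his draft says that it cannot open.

Review: The control was selected entirely on wildtype, whose preferences do not predict those of a damaged site. He needs the activator least weakened by the mutation. In mouse TMEM16A, cadmium is about 1,000-fold less potent than calcium, yet millimolar doses open mutants that 10 mM calcium or strontium cannot, with no cysteine introduced. This may not transfer to TMEM16B, and cadmium blocks some channels. He should therefore rescreen chemically varied ions on mutant and wildtype, including chelator-free CdCl₂ up to 10 mM, applied last. Reversible current absent from untransfected patches would overturn his claim, while silence would settle nothing.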